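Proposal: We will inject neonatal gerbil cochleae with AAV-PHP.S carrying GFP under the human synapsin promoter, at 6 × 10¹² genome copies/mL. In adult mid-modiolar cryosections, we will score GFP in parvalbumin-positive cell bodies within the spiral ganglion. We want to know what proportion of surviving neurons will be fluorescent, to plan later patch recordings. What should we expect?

Review: A supposedly cell-specific promoter always makes me ask what else it labels, because unintended cells inflate a result if they can enter the tally. There will very likely be some here. After neonatal injection in gerbils, this vector can label most inner hair cells as well as neurons, and thin sections sample those hair cells poorly.

Your tally, though, is confined to independently stained cell bodies inside the ganglion. Hair cells lie in the organ of Corti, so however brightly they glow, they enter neither numerator nor denominator. Expect roughly four in five surviving neurons to be positive, and use the cryosections as planned.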